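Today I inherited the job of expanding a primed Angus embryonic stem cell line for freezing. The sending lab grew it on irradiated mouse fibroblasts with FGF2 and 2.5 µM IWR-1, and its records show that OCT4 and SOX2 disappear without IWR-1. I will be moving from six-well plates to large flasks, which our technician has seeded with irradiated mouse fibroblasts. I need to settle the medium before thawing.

Does the IWR-1 requirement carry over? I would question it on vitronectin with FGF2 and Activin A, where these cells can keep both markers for at least four passages without it. Labs disagree on that, so anyone making that move should check by crossing withdrawal with a WNT agonist.

My flasks still contain feeders, however, and they are the likely source of the WNT being countered. A larger vessel does not remove them. I will use FGF2 and 2.5 µM IWR-1 as supplied, and stain routinely before freezing.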